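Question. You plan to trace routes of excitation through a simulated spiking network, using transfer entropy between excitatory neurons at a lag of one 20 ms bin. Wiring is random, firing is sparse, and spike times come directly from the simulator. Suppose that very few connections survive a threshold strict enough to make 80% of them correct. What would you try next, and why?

Model answer. Spike-sorting errors are the usual suspect, but a simulator labels every spike correctly.

More relevant is that there are two ways to earn a high score. When something incidental lifts a measure, whatever has most of it climbs the ranking undeservedly. A DNA vector can likewise seem better at entering cells, probably just because its brighter fluorescent marker makes them easier to count.

Transfer entropy rewards a spike for predicting silence as well as firing. Even excitatory populations can contain many high-scoring anticorrelated pairs, mostly unconnected. These would force the threshold upwards, hiding real routes beneath it.

I would therefore plot the score against lagged correlation, report the negative share of the tail, keep only positive pairs and reset the threshold for 80% precision. If that share is large, the yield could rise severalfold. Limited simulation evidence puts this step ahead of removing background coordination, which I would do afterwards. Were timing precise and delays varied, I would first scan lags at about 1 ms and read each sign at the cross-correlation peak, to avoid rejecting true synapses, and validate that untested combination by simulation.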